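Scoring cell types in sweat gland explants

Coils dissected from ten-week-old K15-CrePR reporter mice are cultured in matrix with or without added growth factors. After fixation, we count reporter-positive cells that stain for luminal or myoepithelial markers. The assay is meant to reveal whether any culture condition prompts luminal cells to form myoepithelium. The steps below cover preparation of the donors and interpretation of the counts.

This assay depends mostly on a choice made about nine weeks before dissection.

1. Treat future donors with RU486 each day from postnatal day 5 to 9, at a dose piloted for pups. The driver favors luminal cells while glands are forming. In adults, as little as two days of treatment also marks myoepithelium, which would look like conversion in the dish.
2. Rear the donors to ten weeks, and keep RU486 out of both animals and medium. The mark is permanent, and another exposure could label the outer layer.
3. Examine siblings on day 22 by confocal microscopy, using K8 and smooth muscle actin. Accept the litter only if luminal marking plainly exceeds vehicle background and virtually none of the marked coil cells are myoepithelial.
4. Compare a few adult-induced donors carrying the same reporter. Findings differ among labs, so the early window needs local confirmation.
5. Fix some coils before culture, and culture others from vehicle-treated donors. Apparent conversion counts only if it exceeds what preexisting label and leak can account for.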